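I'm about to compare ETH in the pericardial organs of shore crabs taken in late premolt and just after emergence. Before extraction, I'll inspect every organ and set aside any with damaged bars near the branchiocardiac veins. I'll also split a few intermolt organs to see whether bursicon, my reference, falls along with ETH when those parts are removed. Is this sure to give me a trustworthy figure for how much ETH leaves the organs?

No, but it is the right first remedy. ETH clusters beside those veins while bursicon is widespread, and incomplete intermolt organs can give about a twentieth of the full ETH yield. Missing bars are the likely reason, though general tissue loss may contribute, so inspect the trunks too. Exclude organs on anatomy alone, and trust bursicon only if your split organs show that it tracks ETH loss. Go ahead, but calculate depletion only if you can verify complete organs at both stages. Otherwise, report the amounts recovered, however steady bursicon looks.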